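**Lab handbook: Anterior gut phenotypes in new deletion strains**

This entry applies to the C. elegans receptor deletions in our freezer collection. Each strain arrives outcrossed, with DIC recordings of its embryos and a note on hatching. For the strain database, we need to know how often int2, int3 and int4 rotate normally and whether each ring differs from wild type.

1. Score every strain by its cell boundaries, using gut and general membrane reporters in two colours. Unrotated cells can hold dorsal and ventral nuclei, so preselecting strains by DIC can discard severe mutants.
2. Image about every eight minutes, from before 340 minutes into the 395–440 minute scoring window. Early frames establish which cell began on the right.
3. Make transverse slices between int1 and int5. Mark the ventral neurons and the hypodermis between the dorsal muscles, because these fix the midline independently of the gut.
4. Enter "rotated" only when both boundaries have circled the same way and the cells lie dorsally and ventrally. A single edge can shift without rotation.
5. Enter direction separately, because reversed rings also finish dorsal and ventral. Normal is clockwise from the anterior.
6. Flag second rings containing three or four cells, since these reflect failed intercalation.
7. Include stage-matched wild type and unc-40 to test your scoring. Expect occasional incomplete rotation in the former and almost no int3 or int4 rotation in the latter.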